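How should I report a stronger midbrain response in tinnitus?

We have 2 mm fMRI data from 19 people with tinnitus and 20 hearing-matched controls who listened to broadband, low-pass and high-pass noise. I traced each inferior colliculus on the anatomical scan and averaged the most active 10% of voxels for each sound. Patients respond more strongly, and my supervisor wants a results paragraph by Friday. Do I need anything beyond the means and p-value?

Best answer: Each of your amplitudes comes from a boundary you drew and a few peak voxels inside it. At 2 mm, a template colliculus contains roughly 30 voxels, leaving three in the top tenth. A generous tracing might capture vessels or broader activation, while a template might miss a misregistered peak. Such effects need not cancel between matched groups, and your increase could vanish with another outline.

Keep your original analysis on record, then do this:

1. Make an atlas template mask alongside tracings drawn blind to group. This choice appears to matter most.
2. In both, select the top 10% by each sound's t-statistic and, separately, by one all-sounds F-test. Use the latter set when comparing sounds. Add whole-mask averages.
3. Calculate 100 × mean condition coefficient / mean baseline signal in those voxels.
4. With participants and model unchanged, report group means, their difference and its confidence interval for every version.
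5. Compare each person's traced-minus-template amplitude between groups.

Write a firm claim only if direction and approximate size survive both outlines. Otherwise, call it method-dependent. Evidence for this sensitivity is thin, so let your own comparison decide.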